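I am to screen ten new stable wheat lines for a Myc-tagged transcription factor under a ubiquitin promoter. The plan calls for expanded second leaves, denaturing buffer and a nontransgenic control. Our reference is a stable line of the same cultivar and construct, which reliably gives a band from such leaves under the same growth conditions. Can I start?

I would be judging production by what one organ contains, which fails when the product is removed too fast to build up. Yeast prion aggregates hide extra protein release in a comparable way, by recapturing what comes free. And wheat PLATZ1 can vanish from leaves, probably through the proteasome, so that it must be sought in apices or young stems, or revealed by treating living cells with MG132.

For that to spoil my screen, these leaves would have to clear my factor below detection even in a good line. The reference shows that they don't, and as a stable line, it owes nothing to a high plasmid dose. I will harvest second leaves at one stage, load equal protein, and choose lines from that blot.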